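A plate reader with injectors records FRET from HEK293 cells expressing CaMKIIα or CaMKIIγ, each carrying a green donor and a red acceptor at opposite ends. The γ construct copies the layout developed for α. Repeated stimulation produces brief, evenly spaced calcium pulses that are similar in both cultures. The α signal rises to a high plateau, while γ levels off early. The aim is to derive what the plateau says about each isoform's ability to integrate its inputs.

Suppose each pulse adds a signal a, which decays with time constant τ over an interval Δ. Far from saturation, summing the remnants of earlier pulses gives a peak plateau of

P = a/[1 − exp(−Δ/τ)].

CaMKII achieves a long τ when adjacent subunits phosphorylate each other. In a simplified mixture with an assembled fraction f,

P/a = f/[1 − exp(−Δ/τlong)] + (1 − f)/[1 − exp(−Δ/τshort)].

Dividing by the first response removes a but leaves f. A low plateau can therefore mean either faster intrinsic shutoff or fewer holoenzymes. Identical tags do not guarantee identical f, since a design that suits α seems to impair Green Camuiβ assembly. That evidence is from lysate, and γ needs its own test.

Estimate f independently by running cleared lysates through Superose 6 with GFP detection. Divide the area eluting near a singly tagged reference of the same isoform by the total sensor area, excluding cleavage by denaturing gel. If f is low, revise the linkers or coexpress untagged subunits, then repeat both measurements. Attribute decay or calibrated amplitude to the isoform only once both sensors assemble.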